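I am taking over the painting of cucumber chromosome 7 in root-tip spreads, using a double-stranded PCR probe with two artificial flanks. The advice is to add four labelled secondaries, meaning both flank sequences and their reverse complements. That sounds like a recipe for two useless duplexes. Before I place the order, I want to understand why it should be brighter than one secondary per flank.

I was counting flanks when I should have been counting binding sequences. My probe has two strands, so its two flanks offer four distinct sequences, and these stay accessible once the genomic segments have hybridized. The complementary secondaries bring dye to sites that the first pair cannot use. My duplexes do form in solution, just not enough to wipe out the benefit.

Whether those extra sites explain the whole gain is unsettled. Part may come from having more labelled oligo in the mix, or from the added pair binding better. My order is the same in any case. With double-stranded probes on cucumber mitotic chromosomes, four paint more brightly than two and show more detail where coverage is thin. They also roughly match single-stranded probes with two secondaries, which saves me a preparation.

I will order all four with dye at both ends and premix them at 10 μM. Each slide gets 1 μL of that with 1 μL of double-stranded probe in the hybridization mix, denatured together and left overnight at 37 °C.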